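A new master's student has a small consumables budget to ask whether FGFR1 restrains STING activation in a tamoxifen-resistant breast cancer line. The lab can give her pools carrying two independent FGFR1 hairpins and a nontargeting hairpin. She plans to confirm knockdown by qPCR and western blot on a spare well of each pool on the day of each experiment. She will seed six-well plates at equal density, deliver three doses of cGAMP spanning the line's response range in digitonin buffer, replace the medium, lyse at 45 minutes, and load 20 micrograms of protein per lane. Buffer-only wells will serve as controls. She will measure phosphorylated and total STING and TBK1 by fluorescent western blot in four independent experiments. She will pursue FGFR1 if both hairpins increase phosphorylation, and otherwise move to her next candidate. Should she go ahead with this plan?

A restraining effect of FGFR1 would be visible only if the knockdown holds, cGAMP reaches a working pathway, and the response has room to increase. The plan covers each of these. Knockdown is confirmed at the protein level on the day of use, digitonin bypasses differences in cGAMP transport, and doses spanning the line's response range mean both that the cells respond and that some conditions lie below saturation.

The single time point could miss an effect confined to signal shutoff. However, 45 minutes is a reasonable time to measure activation after direct delivery, and a time course would multiply the blotting costs. Knockdown might slow growth or change STING abundance, but equal seeding, equal loading and measurement of total proteins should keep those effects from being mistaken for greater phosphorylation per molecule. Requiring agreement between two hairpins makes an off-target positive unlikely, and four independent experiments should reveal a substantial effect, though perhaps not a subtle one.

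The least certain point is whether FGFR1 is signaling in her culture medium, since the presence of a receptor does not guarantee its activity. If it is idle, removing it may do nothing. Yet her question is whether FGFR1 restrains STING in this line as it is grown, and a negative result would still be a fair answer to that. Adding FGF or an inhibitor would open a broader question at extra expense. Residual receptor could also conceal an effect, but her knockdown blots will show how much remains, and that is an acceptable risk when choosing among candidates.

She should go ahead as planned. Increased phosphorylation with both hairpins would justify pursuing FGFR1, and otherwise her limited budget is better spent on the next candidate.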